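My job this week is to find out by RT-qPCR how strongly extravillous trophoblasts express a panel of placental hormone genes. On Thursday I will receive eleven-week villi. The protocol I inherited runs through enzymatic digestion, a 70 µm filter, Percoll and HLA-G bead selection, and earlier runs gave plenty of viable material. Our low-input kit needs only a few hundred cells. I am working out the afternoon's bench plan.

Hormone genes make this risky, because the syncytium expresses many of them heavily. Its fragments show faint HLA-G staining and can travel with my cells all the way into the eluate. If I lysed that directly, I could be measuring the wrong source.

I will therefore book the microscope. With the sample on ice, I will stain a portion with Hoechst and measure the single-nucleus cells and the larger multinucleated clumps of cytoplasm. Since I need so little input, I can spread the suspension out and collect just the small cells by micropipette. Some fragments will go into their own tube as a syncytial control. I will reinspect my collection, reserve a few cells for HLA-G and hCGβ staining, then wash the remainder cold and lyse it straight away.

I expect strong HLA-G and MMP2, and much less CGB than in the control. CSH1 alone will not alarm me, as extravillous cells make it too. I know of little evidence on carryover at eleven weeks, so I will record my own counts.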